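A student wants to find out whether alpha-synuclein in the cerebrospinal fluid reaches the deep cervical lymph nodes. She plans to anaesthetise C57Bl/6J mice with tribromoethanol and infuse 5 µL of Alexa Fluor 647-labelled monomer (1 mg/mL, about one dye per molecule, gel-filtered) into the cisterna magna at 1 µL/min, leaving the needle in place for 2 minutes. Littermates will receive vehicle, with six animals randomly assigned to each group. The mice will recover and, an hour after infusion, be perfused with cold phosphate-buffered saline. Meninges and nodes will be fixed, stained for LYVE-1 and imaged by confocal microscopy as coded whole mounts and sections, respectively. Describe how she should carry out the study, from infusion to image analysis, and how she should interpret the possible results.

The main thing to weigh is whether the fluorescence faithfully reports the protein. Alexa Fluor 647 adds roughly 1 kDa and some negative charge to an already acidic, disordered 14 kDa protein. That could alter tissue binding or uptake, but to create a false route it would have to redirect a solute carried mainly by bulk fluid flow. This drainage carries very different tracers, so one dye is unlikely to matter. Gel filtration removes free dye, and although some proteolysis may occur within an hour, it would have to be nearly complete before arrival to mislead you.

Leakage at the puncture could reduce delivery or spill tracer into neck tissue. Slow infusion and the two-minute wait should keep this small, but inspect the site and decide beforehand to exclude leaking or bloody injections.

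Spin the monomer just before use, keep the mice warm, and infuse through a fine needle with the head secured. Close the wound, give analgesia and record recovery times. At one hour, perfuse and collect the deep cervical nodes beside the trachea, along with the skullcap. Fix in 4% paraformaldehyde in the dark, peel off the meninges and cryosection the nodes. Stain LYVE-1 in a well-separated channel and acquire stacks at fixed, unsaturated settings. Set thresholds from vehicle tissue, then measure positive area and intensity in evenly spaced node sections and within meningeal vessels, giving one value per mouse for each tissue.

Your plan should work, and I expect signal above vehicle in the subcapsular and medullary sinuses. That would show that alpha-synuclein delivered into cerebrospinal fluid reaches these nodes. Signal inside meningeal lymphatics would support their involvement without excluding nasal routes. Labelled meninges with negative nodes would suggest slow transit or limited sensitivity, while no signal in either should prompt a check of delivery.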